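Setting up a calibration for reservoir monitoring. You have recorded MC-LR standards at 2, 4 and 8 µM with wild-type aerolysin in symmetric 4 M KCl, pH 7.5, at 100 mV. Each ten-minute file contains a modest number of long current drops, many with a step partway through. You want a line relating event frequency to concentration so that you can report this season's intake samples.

Remake the standards before fitting anything, with the highest at about 50 nM in cis. Aerolysin captures MC-LR efficiently and releases it slowly, so micromolar loading produces two-level blockades that often fail to clear. Counts then reflect how long the pore stays occupied, and the calibration would misreport your samples. Confirm that each new standard gives single-level events that return to baseline, and dilute further if it does not. If clean events are sparse, record longer. When extending the calibration to MC-LY or MC-LW, stay at or below 25 nM and use about 160 mV.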